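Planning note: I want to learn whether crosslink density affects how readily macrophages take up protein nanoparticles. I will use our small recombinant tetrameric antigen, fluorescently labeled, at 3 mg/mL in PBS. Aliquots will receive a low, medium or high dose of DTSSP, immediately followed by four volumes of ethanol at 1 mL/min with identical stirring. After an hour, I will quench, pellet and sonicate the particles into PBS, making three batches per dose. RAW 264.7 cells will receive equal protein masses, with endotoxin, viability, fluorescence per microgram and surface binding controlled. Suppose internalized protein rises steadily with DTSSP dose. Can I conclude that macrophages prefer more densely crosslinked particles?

Your controls remove several easy explanations. Fluorescence per microgram accounts for differences in labeling or quenching in the starting particles, the surface binding control separates attachment from entry, and endotoxin and viability cover the obvious changes in cell state. Three batches per dose will show whether the trend belongs to the formulation. DTSSP's disulfide can be reduced by cells, but your protein has to get inside before intracellular cleavage matters, so this is mainly a reason to keep the uptake period short.

The harder question is whether your particles differ only in crosslinking. You add DTSSP before the ethanol, so it is reacting while the protein aggregates. It can join tetramers into oligomers that act as nuclei, and it converts positively charged lysines into neutral amides, or into negatively charged groups when its other end hydrolyzes. Both effects influence nucleation and growth, and identical stirring and ethanol flow cannot cancel them. Dose also affects what survives sonication into PBS, where lightly crosslinked particles may fragment or redissolve while heavily crosslinked ones remain large or clumped.

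You could therefore be feeding the cells three different size distributions, and nothing in your plan measures that. Equal protein mass does not help. At the same density, doubling the diameter puts eight times as much protein in each particle and makes it settle four times as fast. Size also affects the route and efficiency of uptake. A steady rise in internalized protein could follow with macrophages entirely indifferent to crosslink density.

So no, that result would show only that higher DTSSP doses produce preparations that are taken up more, and the risk of mistaking a size effect for a crosslinking effect is substantial. I would form one parent batch with the low dose, split it, and apply the graded additional crosslinking afterward. Then confirm that size in culture medium and zeta potential remain comparable across the series before attributing any uptake trend to crosslinking.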